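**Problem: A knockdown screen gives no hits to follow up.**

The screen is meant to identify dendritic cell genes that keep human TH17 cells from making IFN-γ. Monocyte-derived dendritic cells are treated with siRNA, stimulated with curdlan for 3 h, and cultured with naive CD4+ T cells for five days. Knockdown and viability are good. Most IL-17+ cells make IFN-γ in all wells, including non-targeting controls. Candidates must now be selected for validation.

Most people would add donors or relax the hit threshold. Neither helps if the restraining pathway was still off when the T cells arrived. Dectin-1 takes many hours to bring about TGF-β activation, so briefly primed controls can already resemble a knockdown of that pathway.

**Remedy:** Establish the baseline before discarding any gene.

1. Run donor-matched control cells unstimulated, primed for 3 h, and primed for 48 h. Keep the five-day co-culture at 1:1.
2. Include 3 h wells containing active TGF-β1 (20 ng/ml) and 48 h wells containing TGF-β receptor II blocking antibody (5 µg/ml).
3. Restimulate, then score total IL-17+ frequency and double positives as a proportion of IL-17+ cells.
4. If long priming and TGF-β1 each reduce co-producers to a minority, and blockade restores them, repeat the screen with long priming.

**If the problem persists:** Examine type I interferon, which some siRNA treatments induce. Excess IFN-β and blocked signaling both prevent TGF-β activation. These timings rest on limited evidence, so track activation in your transfected cells with a reporter assay.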